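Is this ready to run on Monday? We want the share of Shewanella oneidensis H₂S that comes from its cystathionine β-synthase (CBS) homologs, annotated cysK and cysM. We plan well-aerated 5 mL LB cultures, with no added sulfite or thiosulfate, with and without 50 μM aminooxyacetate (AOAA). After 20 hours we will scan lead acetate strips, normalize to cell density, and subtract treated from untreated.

Most people would ask about sulfide from anaerobic respiration, but your cultures are aerated and have no added sulfite or thiosulfate.

My concern is the subtraction, which assumes that one treatment changes one process. When it also disturbs a connected process, both changes get charged to the intended target, and the answer can even change sign. Botanists meet a similar pattern when they repeatedly give Arabidopsis buds iodide to remove hydrogen peroxide. The superoxide signal in the petals rises, for unknown reasons, so altered cell shapes could reflect either oxidant.

Your strips report production minus consumption. CysK and CysM are cysteine synthases, which consume sulfide, and they use pyridoxal phosphate, the cofactor that AOAA attacks. Meanwhile the γ-lyase MdeA goes on making sulfide. Your calculated CBS share will come out negative, and you might discard a real effect as a failed assay.

In this species, 50 μM AOAA raises H₂S even in LB, most likely by blocking consumption by CysK. Before running, dilute or adjust the cultures so that control strips stay well below saturation, and arrange to quantify with methylene blue. Add a cysK deletion and its complemented strain, expecting the deletion to raise H₂S and complementation to reverse that. Then give the mutant AOAA, which should add little if CysK is the target. Report a rise under both drug and deletion as evidence of a sink.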